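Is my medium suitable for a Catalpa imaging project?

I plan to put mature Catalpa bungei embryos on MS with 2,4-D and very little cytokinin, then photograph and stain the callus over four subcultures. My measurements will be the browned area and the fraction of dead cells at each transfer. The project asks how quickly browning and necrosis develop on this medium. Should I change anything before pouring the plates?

Keep your medium. Mature C. bungei embryos on 2,4-D with little cytokinin give brown callus that eventually dies, which is a problem when someone needs somatic embryos or plantlets. They should induce with benzyladenine and a little naphthaleneacetic acid instead. You are measuring the browning and death themselves, so changing the recipe would remove the condition you want to describe, and failure to regenerate costs you nothing. Hold lighting, camera settings and transfer intervals constant, reserve separate pieces for each staining date, and pour the 2,4-D plates as planned.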